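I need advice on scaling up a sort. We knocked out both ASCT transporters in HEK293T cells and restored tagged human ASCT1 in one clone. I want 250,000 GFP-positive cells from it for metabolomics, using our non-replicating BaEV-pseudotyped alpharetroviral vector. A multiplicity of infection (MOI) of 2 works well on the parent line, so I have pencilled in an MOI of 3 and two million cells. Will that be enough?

Titres like yours come from cells in which ASCT2 provides nearly all the entry. Human ASCT1 alone can give an effective titre about a thousand times lower, so your plan might yield only a few thousand positives.

For simple GFP delivery, use VSV-G. If you must keep BaEV, do the following before scaling up.

1. Test nominal MOIs of 1, 3 and 10 on your clone, the parent and the unrescued double knockout, all handled alike. Acquire enough events for about 100 positives.
2. Subtract the unrescued background to obtain the positive fraction f. Calculate r = −ln(1 − f)/MOI, and use f = 1 − exp(−r × MOI) only between those doses.
3. Divide 250,000 by (f × recovery). At an illustrative 0.1% positive and 50% recovery, you would have to sort 500 million cells.
4. If that is too many, sort a small population, expand it and recheck ASCT1 expression, since rare positives may be atypical.

Spinoculation offers only a severalfold gain. Few clones have been characterised, so trust your own measurement over my estimate.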